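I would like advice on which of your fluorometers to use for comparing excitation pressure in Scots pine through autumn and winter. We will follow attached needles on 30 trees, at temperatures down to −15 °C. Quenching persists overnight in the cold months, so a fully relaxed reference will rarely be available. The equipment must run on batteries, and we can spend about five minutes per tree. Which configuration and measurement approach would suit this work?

I would choose a battery-powered PAM fluorometer with built-in far-red light and a clip that records light and temperature, such as the Walz MINI-PAM-II with its 2035-B clip. Far-red lets you measure Fo′, giving excitation pressure without a relaxed reference: 1 − qP = (F − Fo′)/(Fm′ − Fo′). Confirm operation at −15 °C with the manufacturer, as this may be outside the rated range.

1. Tag shoots of the same needle age and aspect, and clip the needles in one flat layer at a consistent time of day.
2. Shade them and apply a fixed irradiance, say 300 µmol m⁻² s⁻¹, for about three minutes. Check beforehand that this gives a steady signal in the cold.
3. Record F and needle temperature, then give a saturating pulse for Fm′.
4. Darken immediately and apply 5 to 10 seconds of far-red for Fo′, extending it if the signal is still falling.

Winter quenching can leave very little variable fluorescence, making qP noisy, so report Fv′/Fm′ and ΦPSII too. Occasional predawn Fv/Fm readings will track the sustained quenching.

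Built-in far-red can slightly brighten the measuring light, inflating Fo′ and understating excitation pressure. Check your unit by toggling far-red on an inert fluorescent standard at your field settings. If the signal rises, divide Fo′ by the on/off ratio.

Keep spare batteries inside your coat, and randomise tree order because temperature will drift during the round. If daily time courses matter more than replication, a MONITORING-PAM left on a few trees is the better choice.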